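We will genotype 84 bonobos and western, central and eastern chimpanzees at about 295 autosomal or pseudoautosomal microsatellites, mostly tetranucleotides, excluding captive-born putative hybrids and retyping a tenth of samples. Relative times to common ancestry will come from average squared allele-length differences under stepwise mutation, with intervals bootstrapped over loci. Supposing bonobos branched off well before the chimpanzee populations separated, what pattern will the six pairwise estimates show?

I start with what the statistic measures. Under stepwise mutation, the expected squared length difference between alleles from two populations is proportional to their mean coalescence time. That is the time since the populations split plus the wait for lineages to meet in the ancestral population. Drift after isolation doesn't change this expectation, so the low diversity of western chimpanzees shouldn't inflate their distances as it would with FST.

My main worry is that real microsatellites don't mutate strictly one repeat at a time. Multistep changes, if similarly distributed across lineages, mainly alter a proportionality constant that cancels in relative times. They also add noise, which bootstrapping over 295 loci should reflect. Constraints on allele length matter more, because they make old divergences look too young. To erase the ordering, though, most loci would have to be nearly saturated by the time depth of the chimpanzee splits. With mostly tetranucleotides in such close relatives, I expect some compression but nothing that severe.

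I also wonder whether ancestral variation could swamp the signal. It plausibly adds something like a million years to each comparison. As a rough illustration, splits at 1.5 and 0.5 million years would then give coalescence times of 2.5 and 1.5 million years. A threefold contrast shrinks to about 1.7-fold, which this many loci should still resolve.

I therefore expect two tiers. The three bonobo comparisons, with western, central and eastern chimpanzees, will be the largest and roughly equal, since all pass through the same ancestral split. The three comparisons among chimpanzees will be smaller and fairly close together. If western chimpanzees separated first, central versus eastern should be the smallest and the two western comparisons similar, although their intervals may overlap. I would report these as relative genetic coalescence times, whose ratios will probably understate the contrast in population split dates.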